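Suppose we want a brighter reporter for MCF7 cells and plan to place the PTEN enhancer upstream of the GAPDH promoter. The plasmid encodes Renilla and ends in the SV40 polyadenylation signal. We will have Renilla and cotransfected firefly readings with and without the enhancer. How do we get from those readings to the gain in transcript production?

Light scales roughly as delivery × transcription × fraction processed × light per mature transcript. Dividing by firefly removes delivery. Dividing enhancer wells by control wells then leaves the transcription gain, provided the other terms hold steady.

With the PTEN or NUDT21 promoter in MCF7 cells, SV40 can miss a gain seen at a weak proximal polyadenylation site, probably arising in the processing term. Here, however, the promoter comes from single-UTR GAPDH, where this enhancer raises transcription and SV40 captures the effect. A proximal site adds nothing. Keep SV40 and report (Renilla/firefly with enhancer) ÷ (Renilla/firefly without).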